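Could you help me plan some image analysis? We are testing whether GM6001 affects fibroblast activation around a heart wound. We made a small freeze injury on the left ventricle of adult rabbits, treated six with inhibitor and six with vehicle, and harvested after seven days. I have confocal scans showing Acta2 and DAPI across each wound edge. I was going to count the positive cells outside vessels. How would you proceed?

Go ahead with that count. I would object if these were resected adult zebrafish hearts, because their fibroblasts activate postnb and fn1a/b without detectable acta2 induction, and the Acta2+ cells added by GM6001 lack a col1a2 fibroblast reporter. Your rabbits are adult mammals, so Acta2 is a useful marker of activated cardiac fibroblasts.

Blind the scans, outline equivalent border regions and exclude vessel walls. Divide nucleated Acta2+ cells by tissue area, then compare groups using one value per rabbit. You can report the outcome as myofibroblast density.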